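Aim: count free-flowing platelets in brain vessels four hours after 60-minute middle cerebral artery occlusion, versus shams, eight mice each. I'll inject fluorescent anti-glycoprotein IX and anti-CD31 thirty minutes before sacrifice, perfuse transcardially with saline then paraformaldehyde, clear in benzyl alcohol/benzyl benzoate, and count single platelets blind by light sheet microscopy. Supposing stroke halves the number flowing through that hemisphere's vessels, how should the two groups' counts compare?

I need to follow a platelet from the injection to the microscope. Anti-glycoprotein IX should label it in the circulation, and anti-CD31 should outline the vessels. Then the saline perfusion replaces the blood before any fixative arrives. A free-flowing platelet is by definition attached to nothing, so it leaves with that blood. For a twofold difference to survive, I would need the same appreciable fraction retained in both groups, whereas a good perfusion removes nearly all of them.

Could the flush remove thrombi too? It might dislodge some loose aggregates, but firmly adherent platelets and occlusive thrombi should mostly stay, and blocked vessels receive little perfusate anyway. That is a minor issue for this aim, although it tells me what I would actually be counting: platelets that were stuck or trapped.

That residue will differ between groups. Sham brains should flush cleanly. Four hours after the occlusion, the injured hemisphere is likely to have activated endothelium, plugged capillaries and patches of poor reflow, all of which retain platelets. Counting only single objects does not rescue me, because in fixed tissue a lone adherent or stranded platelet looks just like one that had been moving.

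So I would not expect the stroke count to be half the sham count. Shams should be near the floor, and the stroke hemisphere will probably be higher, or similarly low if little is retained, even though its flowing platelets really have halved. To measure those, I would image labelled platelets in living mice by fast two-photon or confocal microscopy through a cranial window, counting passages per vessel per unit time in the affected cortex. Fixing without perfusion would give a snapshot of total intravascular platelets, but could not separate moving from stationary ones. I would keep the present protocol for measuring retained platelets and thrombi.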